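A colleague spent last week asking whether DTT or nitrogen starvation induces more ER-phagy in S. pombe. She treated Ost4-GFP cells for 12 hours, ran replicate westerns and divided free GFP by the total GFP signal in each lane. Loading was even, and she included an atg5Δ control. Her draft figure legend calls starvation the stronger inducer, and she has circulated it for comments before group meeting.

The blots are careful, but they cannot support that legend. Ost4-GFP yields free GFP only when vacuolar proteases act on it, and DTT can inhibit this step. Reporter that arrives and stays intact is counted as undelivered, potentially flipping the comparison. Replicates, even loading and atg5Δ all leave that bias hidden.

I recommend the following revision.

First, divide each starting culture among no treatment, 10 mM DTT and nitrogen-free medium, keeping the 12-hour harvest for all assays. Retain the westerns as a test of autophagy-dependent processing.

Second, and most importantly, measure ER capture before proteases become involved. Use fsc1Δ cells, whose autophagosomes cannot fuse properly with the vacuole. Prepare them for thin-section electron microscopy with 1% glutaraldehyde and 4% potassium permanganate. An autophagosome holding a membrane ring looks like a double ring. Tally these in over 50 cells per condition, selected the same way throughout, and express the result per cell. Total autophagosome numbers would include bulk autophagy.

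Third, test specificity in fsc1Δ yep1Δ, because the rings are identified as ER only by shape. Whether this deletion also reduces general autophagy is disputed, so score ordinary autophagosomes too. They must persist under the same treatment for a loss of double rings to be informative.

Fourth, photograph Ost4-GFP with Cpy1-mCherry in cells with normal fusion. Remove background, take vacuolar over whole-cell green fluorescence, and deduct the untreated value. This detects uncleaved reporter, although it is pH-sensitive and lacks validation.

Finally, order the treatments by capture and delivery. Should DTT lead there while trailing on the blot, impaired degradation is a plausible explanation. Support for such reversals is slim, and starvation may still win. Anyone adapting this to budding yeast should use vacuolar delivery, as DTT-induced whorls skip autophagosomes in that species.

For now, the legend should describe processing and leave relative induction open.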